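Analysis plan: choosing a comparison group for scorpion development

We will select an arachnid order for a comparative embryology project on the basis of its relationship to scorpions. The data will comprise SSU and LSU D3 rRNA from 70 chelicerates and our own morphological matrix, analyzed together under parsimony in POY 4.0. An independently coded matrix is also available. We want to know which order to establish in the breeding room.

The choice will rest on a search in which structurally aligned sites are held fixed. With all sites free, a grouping of orders can appear under one morphological matrix and dissolve under another, with the implied alignment changing too. The complete protocol below is less sensitive to the matrix under equal costs, although it has not been shown to be more accurate.

1. We will align sequences to structural templates within groups, then between groups. Unclear regions will be folded in Mfold, consensus structures inferred in RNAalifold, and stems confirmed through compensatory substitutions. This stage will receive the most care because its errors will persist throughout the search.

2. Confident regions will enter as prealigned data, with equal costs and gaps as a fifth state. Every ambiguous region will enter as a separate unaligned fragment, with variable stem tips joined to their loops.

3. Non-homologous helices will occupy different fragments. Helix presence will be scored as one character, and nucleotides of novel helices will be omitted. These conventions, like our weighting and support choices, are serviceable without being demonstrably the best.

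4. Morphology will carry a weight of one in the equal-cost search. Other schemes will alter costs in ambiguous fragments only, with morphology weighted by molecular tree length under that scheme divided by molecular tree length under equal costs.

5. For each scheme, we will search molecules alone, morphology alone and both together. We will select the scheme with the smallest value of (combined length − sum of separate partition lengths) / combined length.

6. We will report Bremer support, list clades lost on combining partitions, and repeat the combined search with the second matrix. Groupings that differ will be recorded as unsettled.

A slightly shorter unconstrained tree will not override the result, since freer alignment lowers cost. We will choose our breeding stock from the scorpions' sister group on the constrained combined tree, committing to a colony once both matrices agree on that group.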